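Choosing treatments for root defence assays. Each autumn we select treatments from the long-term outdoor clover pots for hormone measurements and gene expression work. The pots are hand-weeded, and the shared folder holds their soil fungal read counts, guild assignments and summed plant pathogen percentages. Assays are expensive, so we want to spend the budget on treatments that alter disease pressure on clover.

1. Rank taxa by their contribution to each treatment difference, because one fungus can drive the total.
2. Look up the leaders' hosts, because "plant pathogen" includes moss parasites. Neither weeding nor absence from unplanted pots excludes these.
3. Recalculate effects without the leading taxon and specialists on other plants, to see what depends on them.
4. Fund assays where plausible clover pathogens respond, even a single dominant one, because these concern our plant.
5. Test moss tissue before blaming it, because that explanation remains poorly confirmed.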